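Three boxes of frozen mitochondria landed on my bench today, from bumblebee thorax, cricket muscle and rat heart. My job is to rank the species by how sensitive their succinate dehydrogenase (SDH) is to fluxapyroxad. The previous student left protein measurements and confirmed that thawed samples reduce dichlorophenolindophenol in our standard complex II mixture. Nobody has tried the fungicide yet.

That standard mixture contains decylubiquinone, and fluxapyroxad binds at the quinone site. With simple competition, IC50 = Ki × (1 + [Q]/Km), so the fungicide would look too weak. Each species may have its own Km, which could distort my ranking too. I should let the membranes supply their own quinone and measure succinate:cytochrome c reductase.

My mixture will contain 20 mM phosphate at pH 7.5, 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. It gets no quinone, and no antimycin because electrons must cross complex III.

Since IC50 depends on the activity present, I will load similar uninhibited SDH activities. The protein figures cannot guarantee that.

I will preincubate first with succinate and then with fluxapyroxad, from nanomolar up to several hundred micromolar if it dissolves. DMSO slows these enzymes, so every cuvette gets the same amount. Then I will add 50 µM oxidized cytochrome c, record the rise at 550 nm and subtract the rate left with 20 mM malonate. The fit is v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the vehicle rate and h the slope.

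Could I be watching complex III inhibition? For each species, I will titrate again using 20 mM glycerol-3-phosphate, which bypasses SDH but shares the native quinone and complex III. A much higher IC50, typically over tenfold, assigns the effect to SDH. If this route slows, I will separately assay its dehydrogenase and antimycin-sensitive decylubiquinol:cytochrome c reductase, treating the latter as indicative because it needs added quinol. If the glycerol-3-phosphate or quinol IC50 approaches the succinate value, I will report that both complexes may contribute.

The size of the quinone bias for SDH is uncertain. I can check by adding 80 µM decylubiquinone to vehicle and partly inhibited reactions, where percent inhibition should drop.

My ranking will describe this pathway under these conditions, without establishing toxicity to the animals. If we need Ki, or complex III proves defective or more sensitive, I will switch to a defined quinone titration.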